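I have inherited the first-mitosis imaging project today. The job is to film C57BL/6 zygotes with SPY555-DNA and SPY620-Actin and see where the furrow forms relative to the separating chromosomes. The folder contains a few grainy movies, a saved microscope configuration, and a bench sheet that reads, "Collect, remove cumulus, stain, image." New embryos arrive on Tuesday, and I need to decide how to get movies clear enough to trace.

Movies like these come from dye that travels out of the medium, through the zona pellucida and the cell membrane, and onto DNA or actin. The sheet never mentions removing the zona, so I assume it stayed on. I would have expected such small probes to get through easily, but zona-free mouse zygotes are said to stain far better. I should try that before more dye or laser power, since either could interfere with division.

On Tuesday I will take a few cumulus-free embryos at a time into acid Tyrode's, keep my eyes on them, and pull them out as the coat vanishes. They go straight through several KSOM drops, with gentle pipetting because they will be delicate and sticky.

For staining, I will start with 500 µL KSOM, the DNA dye at 1:1,000 and the actin dye at 1:2,000. They get 1.5 hours at 37°C in humidified 5% CO₂. I will skip the oil here, as that apparently gives more consistent labeling. Next I wash into medium with 1:1,500 of each, transfer to the chamber in that medium, and finally add mineral oil.

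I cannot trust the saved configuration. It was presumably tuned on dim, intact embryos and could saturate mine. I will use a few stripped zygotes to find new settings, with a margin for chromosome condensation.

Only one lab has described this effect, without numbers, so I want my own estimate. I will stain intact siblings too, set a shared unsaturated exposure on the brighter group, and make sure the dimmer one is measurable. Stripped intensity divided by intact intensity, each minus background, gives my gain per channel. That difference will reflect preparation, and I must not read biology into it.

I also need unstained embryos, some stripped and some intact. Their mitotic timing and cleavage will help me tell acid damage from dye or light toxicity.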